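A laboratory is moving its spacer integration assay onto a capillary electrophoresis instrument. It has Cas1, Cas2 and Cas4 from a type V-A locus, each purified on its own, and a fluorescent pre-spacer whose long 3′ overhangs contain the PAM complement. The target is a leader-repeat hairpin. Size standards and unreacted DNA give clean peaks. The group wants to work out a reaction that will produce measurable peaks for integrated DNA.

The usual approach is to combine all three proteins, or preassemble Cas4 with Cas1 as for some type I systems. Its flaw is that type V-A Cas1 can switch Cas4 off, leaving no detectable integration on any instrument.

Consider what a product peak requires. The integrase needs short overhangs, so Cas4 must first shorten the long ones, digesting 3′ to 5′ with the PAM complement stalling it. Joining requires Cas1, but Cas1 can block that digestion, perhaps by binding Cas4 or shielding the DNA. It follows that trimming must happen before Cas1 arrives.

1. Prepare 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. Incubate about 10 nM 5′-labelled pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C. Nanomolar enzyme is unlikely to suffice.
3. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. Excess Cas2 favours full-site integration.
4. Stop with EDTA and proteinase K, desalt, and size half-site and full-site products under denaturing conditions.

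Because free Cas4 can also destroy the substrate, titrate its dose and time until a shortened peak persists. Full-site integration prefers an overall length of 27–29 nucleotides with overhangs of 4–6, and fails with overhangs below 3.

The evidence for this order is qualitative and comes from one system, so run Cas4-first, simultaneous and no-Cas4 reactions together. Verify the integrase with pre-trimmed DNA, compare Cas4 cleavage with and without Cas1, and exclude contaminating nucleases with a catalytic mutant. If your Cas4 proves to require Cas1, keep them together. A co-expressed, co-purified complex of all three proteins is another route to product. Peak sizes cannot establish PAM removal or orientation, so sequence the junctions.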